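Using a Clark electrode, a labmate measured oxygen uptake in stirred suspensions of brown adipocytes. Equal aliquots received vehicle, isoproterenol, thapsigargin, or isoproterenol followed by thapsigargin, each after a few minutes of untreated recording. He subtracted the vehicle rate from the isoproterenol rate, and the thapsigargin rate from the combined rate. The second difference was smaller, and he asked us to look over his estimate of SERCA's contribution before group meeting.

The weak point is the subtraction of the thapsigargin-only chamber. It assumes that any respiration the drug causes at rest is still there, as an extra, during stimulation. Yet thapsigargin can increase resting uptake without changing the stimulated rate. In that case, his arithmetic turns the entire resting increase into apparent inhibition. Neither using an electrode nor adding the drug last prevents this.

His recordings allow a first check. He should subtract each chamber's own untreated rate from its stimulated rate, at matched times after the final addition, and compare chambers with and without thapsigargin.

For the next preparation, he should record three slopes in each chamber: untreated, after thapsigargin or vehicle, and at maximal isoproterenol stimulation, keeping oxygen from running low. The total rise is the third rate minus the first, and the sensitive fraction is one minus the ratio of mean treated to mean vehicle total rise. Only a fall in that rise, with toxicity excluded, argues for SERCA dependence. The middle slope will tell him whether suspended cells show the resting increase at all.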